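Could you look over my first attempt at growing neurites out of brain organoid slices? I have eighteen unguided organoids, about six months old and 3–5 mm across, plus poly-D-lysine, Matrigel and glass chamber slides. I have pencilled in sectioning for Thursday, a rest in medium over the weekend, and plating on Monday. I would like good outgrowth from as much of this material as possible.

A long rest is a common way to help cut tissue recover, but four days adrift may leave your slices unable to settle on glass. Move the sectioning to Monday.

On Sunday, put 0.1 mg/mL poly-D-lysine in the chambers overnight. In the morning, rinse, dry, coat with Matrigel for an hour at 37°C, and wash with saline. Embed your smaller organoids in 3% low-melt agarose and take 200–250 µm slices in ice-cold buffered saline. **Rest them in the incubator for 1–3 hours only, then plate**, using a wide-bore tip and adding medium carefully.

At six months, expect dead centres. Please don't cut the remaining organoids early to rescue them. The dead material mostly falls away, and the doughnut left behind can stick and sprout.

Feed on Wednesday, checking that the slices hold, and look for outgrowth around Friday. Stain it to distinguish neurites from astrocyte processes. The tolerable delay is poorly defined, so if Thursday is unavoidable, try a few slices plated that day against a few held until Monday first.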